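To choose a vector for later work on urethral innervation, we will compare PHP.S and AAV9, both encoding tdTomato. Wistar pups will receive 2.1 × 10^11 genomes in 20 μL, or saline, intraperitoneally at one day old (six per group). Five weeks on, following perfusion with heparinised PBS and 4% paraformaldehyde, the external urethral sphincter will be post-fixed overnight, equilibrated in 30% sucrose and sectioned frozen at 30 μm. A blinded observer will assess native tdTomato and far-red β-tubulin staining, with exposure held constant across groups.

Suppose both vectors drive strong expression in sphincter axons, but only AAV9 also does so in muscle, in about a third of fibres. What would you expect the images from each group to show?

The PHP.S sections should show thin red axons and nerve bundles that overlap the far-red β-tubulin signal and run among essentially unlabelled muscle fibres. AAV9 sections should show similar axons, plus a mosaic in which about a third of the fibres are filled with red, appearing as broad bands or rounded profiles depending on the plane of section. Saline sections should show β-tubulin-positive nerves with only faint background in the red channel.

Fixed striated muscle autofluoresces, which could undo this reading if it were bright enough to pass for expression. However, strongly expressed tdTomato is normally far brighter than that background and survives paraformaldehyde fixation, sucrose and frozen sectioning well. Perfusion removes most of the fluorescent blood cells, and the saline group, imaged at the same exposure, shows how much background remains. Autofluorescence would also be shared by all three groups, so it could not produce a bright mosaic confined to AAV9. In a 30 μm section, red muscle fibres may obscure axons passing directly over them, but the two differ greatly in width, and the far-red channel still traces the nerves.

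The expected picture therefore holds. Both vectors will label axons, AAV9 will also visibly label muscle, and saline will show no specific tdTomato. With equally strong axonal expression, PHP.S would give the cleaner view of sphincter innervation.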